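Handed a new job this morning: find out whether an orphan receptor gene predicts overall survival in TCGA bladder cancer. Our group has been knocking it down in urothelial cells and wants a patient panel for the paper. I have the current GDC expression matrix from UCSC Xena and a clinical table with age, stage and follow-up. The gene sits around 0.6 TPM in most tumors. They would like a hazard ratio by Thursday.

I should download the legacy RSEM matrix too and run the analysis on both. At 0.6 TPM there are few reads, so annotation and read assignment could matter as much as biology. Two standard quantifications of such a gene can correlate at only about 0.4 and support different survival conclusions. One file would hide that, and another pseudocount would leave the patient ranks untouched.

I'm naming GDC STAR as primary now, before opening the outcomes. Both Xena matrices are already logged. I'll keep primary tumors present in both, matching aliquots where possible, then calculate Spearman and Pearson correlations and the share of patients on the same side of the median, where chance gives half.

Within those patients, I'll convert each source to z = (x − mean)/SD and fit the same Cox model with z, age and stage. Thursday's panel gets both hazard ratios per SD, their intervals, the agreement statistics, and the pipelines and releases.

If the estimates are similar, I'll write "robust to the processing tested." If conclusions differ, STAR stays primary and I'll write "processing-sensitive," however tempting the other p-value looks.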